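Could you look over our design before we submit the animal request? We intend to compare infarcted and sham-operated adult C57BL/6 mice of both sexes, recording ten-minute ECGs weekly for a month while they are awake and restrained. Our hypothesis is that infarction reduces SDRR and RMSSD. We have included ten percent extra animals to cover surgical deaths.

Healthy C57BL/6 mice show so little beat-to-beat variation when restrained that infarction scarcely reduces it, so your design risks missing the effect. Request C57BL/6 × 129 F1 hybrids, whose values are about three to four times higher and decline by roughly 60–80%. Raise your allowance too, since around half may die after infarction: order two females or 2.5 males per survivor. Labs do not all agree, so verify the higher baseline with ten-minute recordings of both strains under your exact conditions, and power for a lesser decline.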